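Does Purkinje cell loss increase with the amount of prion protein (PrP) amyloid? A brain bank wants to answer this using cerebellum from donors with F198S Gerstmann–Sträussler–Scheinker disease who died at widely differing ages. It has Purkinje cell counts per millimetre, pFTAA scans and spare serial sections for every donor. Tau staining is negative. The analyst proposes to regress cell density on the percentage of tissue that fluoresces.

The regression depends on what produces a bright pixel. Let T be sampled tissue area, C the PrP core area and R the area of surrounding rims. If a dye detects fractions a of cores and b of rims, then, ignoring background:

Apparent load = 100 × (aC + bR) / T.

The desired load is 100 × C / T. The two agree reliably only when a is near one and bR is negligible. Negative tau staining establishes neither condition.

In F198S cerebellum, a can be near zero for pFTAA and HS-84, although both label A117V plaques. Meanwhile, rims that probably contain amyloid-β (Aβ) can fluoresce. Apparent load then becomes 100 × bR / T. Because C has dropped out, the regression would relate cell loss to rim material. Rims vary between donors, so no constant correction recovers C.

The procedure follows from these terms.

1. To find C independently, stain serial sections with thioflavin S and a mid-region PrP antibody, alongside pFTAA and an Aβ antibody. Terminal PrP antibodies overlook cores. Spare the dye sections formic acid treatment.
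2. To distinguish a low a from technical failure, include known dye-positive tissue in that run.
3. To assess a, locate thioflavin-positive, PrP-positive cores and score pFTAA inside and outside them separately. Use thioflavin S unless pFTAA reproduces them.
4. To eliminate bR, compare each donor's masks with both immunostains and exclude Aβ rims, which thioflavin S also binds. Outlining whole plaques can inflate area roughly twentyfold.
5. Calculate 100 × confirmed core area / T, and regress Purkinje cell density on that value, with one point per donor. Analyse total PrP area separately, since it adds diffuse, nonamyloid deposits.

Support for this staining pattern is sparse and qualitative. Check it in these donors, and test the identity of any rims by Aβ double labelling.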